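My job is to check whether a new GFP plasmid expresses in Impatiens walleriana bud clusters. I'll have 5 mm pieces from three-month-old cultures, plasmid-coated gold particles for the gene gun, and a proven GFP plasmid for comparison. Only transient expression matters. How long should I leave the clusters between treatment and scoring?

I'd ordinarily say a day or two, but a stock interval can make a sluggish system look dead. Some marrow progenitors appear to yield almost no dendritic cells simply because the routine harvest precedes their peak. These very clusters need six or seven days with Agrobacterium, on barely moist paper, and ending that contact at two or three gives little or nothing.

That trap requires a period of bacterial contact that I could cut short. I have none, because the particles deliver the DNA at the moment of firing. So I'll follow the ordinary bombardment routine, rest the clusters on their normal medium, and count fluorescent spots for both plasmids at 24 and 48 hours.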